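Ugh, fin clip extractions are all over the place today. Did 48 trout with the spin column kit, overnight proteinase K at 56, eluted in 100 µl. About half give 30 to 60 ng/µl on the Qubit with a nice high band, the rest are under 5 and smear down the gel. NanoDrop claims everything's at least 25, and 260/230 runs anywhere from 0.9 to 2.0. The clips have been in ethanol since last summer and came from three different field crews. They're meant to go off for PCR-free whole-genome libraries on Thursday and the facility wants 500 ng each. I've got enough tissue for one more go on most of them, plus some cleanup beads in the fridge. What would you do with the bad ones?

I'd re-extract them today. They're below 500 ng by Qubit, which is the reading to trust, and beads can't repair degradation. Sort the failures by crew first, since poor preservation is likeliest. If they follow extraction batch instead, check the buffers and their added ethanol.

Blot off the ethanol, mince up to 20 mg and digest with fresh proteinase K just until dissolved. Add an extra wash and a dry spin, then elute in 50 µl of warm buffer, passing it through twice. Include one good clip as a control.

Save the beads for samples with enough DNA but low 260/230 or short fragments, using 0.8x and allowing for losses. Send the good ones Thursday, and ask the facility now about low-input PCR libraries for repeat failures, recording library type as a batch variable.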